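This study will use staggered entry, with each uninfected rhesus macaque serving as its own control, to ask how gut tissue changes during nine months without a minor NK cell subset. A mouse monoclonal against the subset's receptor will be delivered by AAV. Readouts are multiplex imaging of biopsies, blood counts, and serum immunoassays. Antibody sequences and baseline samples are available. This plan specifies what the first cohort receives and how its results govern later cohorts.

The first cohort will receive a simple mouse-rhesus chimera without framework grafting or immunosuppression. Failure rates from vectored HIV antibodies will not set our expectations, because their heavy somatic mutation correlates with anti-drug antibodies (ADA) and can greatly exaggerate the risk here. Precautionary grafting could cost affinity, and drugs would confound the comparison with baseline.

1. We will join the unaltered variable domains to rhesus constant regions, using IgG1 with LS half-life substitutions and a C-terminal heavy-chain tag.
2. The cassette will contain a CMV enhancer/chicken beta-actin promoter, a furin-P2A linker, and three miR-142 target sites in the 3′ untranslated region to limit expression in antigen-presenting cells.
3. We will test native and codon-optimized versions of each chain, retain the best-expressing pair, and verify binding.
4. Eligible animals must be AAV9-seronegative and carry only target allotypes that bind. Each will receive 3 × 10^12 genome copies/kg of AAV9 divided among six intramuscular sites.
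5. Serum antibody, ADA, and target counts will be plotted together. Provisionally, we expect antibody to peak in the second month and settle in the tens of µg/mL, with wide variation. Transient ADA of a few µg/mL near that peak will not count as failure.
6. Depletion will be calculated as 100 × (1 − current value/baseline value). We expect near-complete loss from blood within weeks and somewhat less in tissue. Tag-positive target cells will count as coated survivors, and other receptor-bearing lineages, including CD8 T cells, will be scored separately.
7. Grafting or immunosuppression will be considered for later cohorts if rising ADA coincides with collapsing antibody and returning targets. Otherwise, the design will continue unchanged.

Support for this design is thin. It rests on one antibody against an uncommon target, its mechanism is unresolved, and SIV infection may have dampened ADA. We will therefore claim durability only after our own uninfected animals complete follow-up.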